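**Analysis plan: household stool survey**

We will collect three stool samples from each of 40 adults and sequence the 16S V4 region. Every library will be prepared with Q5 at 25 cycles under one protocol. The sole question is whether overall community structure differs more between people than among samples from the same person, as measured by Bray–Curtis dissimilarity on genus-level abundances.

We will retain Q5. High-fidelity enzymes can produce substantial numbers of chimeras, some of which escape filtering, so a search for rare taxa or a richness estimate would justify comparing polymerases on a mock community. Our question is a coarse comparison of stool under one protocol, where differences between people outweigh the effect of the enzyme.

We will therefore denoise, remove detected chimeras, subsample to equal depth and test the effect of person by PERMANOVA. Library preparation will proceed as planned, with enzyme and cycle number unchanged throughout.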